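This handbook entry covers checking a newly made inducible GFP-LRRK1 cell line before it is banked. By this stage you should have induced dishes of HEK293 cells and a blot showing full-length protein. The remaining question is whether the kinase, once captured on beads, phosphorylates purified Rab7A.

1. Lyse in 0.3% CHAPS or 1% digitonin. Routine 1% Triton X-100 yields just as much LRRK1, but its low activity could make a good line look defective.
2. Wash without Triton to avoid exposing the captured enzyme.
3. Compare (phospho-Rab7A / total Rab7A) / LRRK1 signal with recombinant enzyme, because recovery cannot establish activity. Include a matched Triton sample once, since the supporting evidence is slim.
4. Keep Triton for direct blots of cellular phospho-Rab7A, because the milder detergents extract about half as much Rab7A.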